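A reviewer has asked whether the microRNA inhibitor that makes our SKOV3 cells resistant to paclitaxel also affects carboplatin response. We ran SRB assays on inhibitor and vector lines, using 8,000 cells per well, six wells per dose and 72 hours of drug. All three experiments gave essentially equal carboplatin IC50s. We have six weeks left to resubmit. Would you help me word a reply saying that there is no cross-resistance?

Spend part of those six weeks on a 120-hour exposure. Equal IC50s at 72 hours can hide severalfold or greater carboplatin resistance, probably because SRB stains arrested, dying cells along with survivors. Six agreeing wells would all share that error, and your paclitaxel result cannot establish how long carboplatin needs. The evidence is too limited to predict what SKOV3 will do.

Run both durations together, with vector controls, three independent times. Try 2,500 to 5,000 cells per well in 96-well plates so that untreated cultures keep growing, add lower doses, and fix one plate at dosing. After normalizing each line to its own untreated wells at each time, report IC50(inhibitor)/IC50(vector) by duration, with confidence intervals from per-experiment log ratios.

If resistance emerges, check that it survives correction for growth rate, and look for reduced PARP and caspase-3 cleavage on day five. Otherwise, tell the reviewer that no effect was detectable at either duration. Without the new experiment, you can say only that none was detected at 72 hours, the sole exposure tested.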